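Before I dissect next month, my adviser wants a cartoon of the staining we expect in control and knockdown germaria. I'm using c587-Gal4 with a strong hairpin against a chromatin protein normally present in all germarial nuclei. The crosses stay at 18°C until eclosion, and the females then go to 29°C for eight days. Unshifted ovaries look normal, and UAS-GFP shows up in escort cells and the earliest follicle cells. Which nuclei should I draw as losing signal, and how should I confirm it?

What stands out is that your protein is present in cap cells and your driver is c587. This driver can deplete cap cells despite their lack of visible GFP, even when only adults are warmed. Low Gal4 activity probably makes enough hairpin, and c587 is also active in most larval somatic precursors. Tracing the GFP would likely make your affected area too small.

1. Draw the control with signal in every nucleus. In the knockdown, make escort nuclei nearly blank, early follicle nuclei depleted, and cap nuclei faint or blank. Leave germ cells unchanged. Fill in the terminal filament, but label it "presumed retained, unverified."

2. Stain both genotypes together after 18°C rearing and the full eight days at 29°C. Include PZ1444 so that you can find cells without relying on Gal4. Cap cells form the compact cluster at the base of the terminal filament, while escort cells lie along the germline cysts. Score the GFP-negative cells too.

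3. Calculate the fraction remaining for each type as (knockdown intensity − background) / (control intensity − background). Always match cell types, because cap cells may be dimmer to begin with. Use germ cells to check staining consistency, and keep cap cells out of that role.

4. Confirm the pattern with an independent hairpin, and stain newly eclosed females. Your unshifted ovaries can look normal while already short of protein, and adult cap cells may not replenish it. Adding Gal80ts would limit early knockdown but would still allow weak activity after the shift.

5. Assign any phenotype to all the depleted populations until another driver or a cell-specific rescue, checked by staining, narrows it down.

Don't put a percentage on the cartoon. Support for cap cell loss after cool rearing is limited and qualitative, and an unusually stable protein could persist. Your stain will settle the final shading.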